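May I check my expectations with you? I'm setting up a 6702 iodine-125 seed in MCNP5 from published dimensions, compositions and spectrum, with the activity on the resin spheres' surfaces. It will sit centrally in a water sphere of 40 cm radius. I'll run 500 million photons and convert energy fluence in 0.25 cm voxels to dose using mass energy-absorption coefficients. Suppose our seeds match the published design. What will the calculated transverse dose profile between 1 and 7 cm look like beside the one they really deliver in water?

Your conversion from fluence to dose suits these energies. Electrons released by 27–35 keV photons travel no more than a few tens of micrometres, so collision kerma is effectively dose. The sphere also provides full backscatter at 7 cm.

I would first size up voxel averaging, since the gradient is steep near the seed. For a 0.25 cm cube centred at 1 cm, the higher dose on the near side mostly cancels the lower dose on the far side. The remaining inverse-square bias is roughly half a percent, and it shrinks with distance. It would become important within a few millimetres of the seed, which is outside your range.

Next is the placement of the activity, which could extend into the real resin spheres. These are small and made of light elements, so they absorb very little compared with a metal carrier. Moving activity between surface and volume changes self-absorption by around a percent at most and barely alters the geometry seen from 1 cm away.

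The photon data also matter, because photoelectric cross-section errors accumulate with depth, and older libraries could shift the profile by several percent or more. MCNP5 normally uses the updated MCPLIB04 data, so you should be fine if your output lists .04p tables and you use modern absorption coefficients for water.

I would expect your calculated profile to follow the real one closely, within a few percent from 1 to 7 cm. Both will fall faster than inverse square, reaching roughly 21% of the 1 cm dose at 2 cm, 1.5% at 5 cm and 0.4% at 7 cm. Individual voxels at the far end should show statistical noise of roughly 1%. For absolute dose rates, scale through air-kerma strength, excluding photons below 5 keV from that calculation as the current definition requires.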